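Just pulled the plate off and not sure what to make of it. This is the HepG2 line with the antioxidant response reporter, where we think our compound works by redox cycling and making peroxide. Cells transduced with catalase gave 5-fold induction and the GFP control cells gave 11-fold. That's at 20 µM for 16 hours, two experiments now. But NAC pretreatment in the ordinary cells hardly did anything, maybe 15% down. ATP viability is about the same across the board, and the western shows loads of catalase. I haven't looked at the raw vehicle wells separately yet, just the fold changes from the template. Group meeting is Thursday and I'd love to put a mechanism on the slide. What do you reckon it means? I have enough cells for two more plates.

My best bet is that peroxide drives part of the response, but one dose can't show that. The NAC result doesn't count much against it, because NAC reacts slowly with peroxide and mainly helps by supplying cysteine for glutathione. Look at the raw vehicle wells first, since a doubled baseline in the catalase cells would produce almost your whole effect.

The possibilities, likeliest first, are:

1. Peroxide contributes. You'd see similar baselines and need more compound for the same response with catalase. The remaining 5-fold could be peroxide escaping a largely peroxisomal enzyme, or direct KEAP1 modification, which many quinone-like redox cyclers also cause.
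2. The baseline has shifted. If vehicle wells are higher with catalase and treated wells match, the difference comes from the denominator. Compare background-subtracted signals instead.
3. The catalase cells respond less to everything. An overexpressed enzyme can dampen a reporter even with normal viability. This varies between systems, so check with a peroxide-independent inducer.

On plate one, run both lines in triplicate with vehicle, compound at 2.5, 5, 10, 20 and 40 µM, sulforaphane at about 5 µM, and a glucose oxidase titration (roughly 1 to 10 mU/mL) as a steady peroxide source. Compare raw plateaus, if you reach them, then scale each curve to its own range. You want catalase to raise the EC50 for your compound and glucose oxidase while sparing sulforaphane. A lower plateau with the same EC50 and a similar drop for sulforaphane means a general effect. If glucose oxidase is unaffected at nontoxic doses, question the catalase activity, which a western doesn't measure.

On plate two, treat ordinary cells with the same three inducers, with and without active or heat-inactivated catalase in the medium at about 500 U/mL. Selective protection independently implicates peroxide, though it may be forming in the medium, so also test compound in cell-free medium with a peroxide assay. Keep the medium consistent, ideally without pyruvate, which scavenges peroxide.

If the raw wells hold up, Thursday's slide can say "Catalase overexpression roughly halves ARE induction at 20 µM (n = 2), specificity not yet tested." Claim a peroxide contribution once the controls support it. Show the NAC result and label redox cycling as the working model. Establishing it will take evidence of catalytic turnover, such as excess NADPH or oxygen consumption with a reductase.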